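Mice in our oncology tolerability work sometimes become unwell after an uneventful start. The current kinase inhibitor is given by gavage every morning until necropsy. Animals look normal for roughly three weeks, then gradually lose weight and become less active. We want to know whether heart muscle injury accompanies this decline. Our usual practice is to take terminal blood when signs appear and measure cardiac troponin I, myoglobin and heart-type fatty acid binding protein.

1. **Read the dosing record before booking necropsies.** When illness follows days after one dose, markers can surge in healthy-looking mice and subside before signs appear, leaving damage behind. Those experiments need blood at about 24 and 48 hours, and at 6–8 hours if feasible. Our mice are dosed every morning to the end, so the insult is still being delivered as they decline. The usual late collection suits this cumulative exposure.

2. **Collect when the predefined signs appear.** Weigh and score animals daily, and stay within approved humane endpoints. The question concerns the decline, and injury that builds over weeks may not exist in the first two days.

3. **Take a vehicle mouse alongside each treated mouse.** Match the number of gavages and the interval since the last one, because handling can affect muscle markers.

4. **Bleed both by the same route, away from the heart.** A needle through the ventricle can raise the very proteins being measured.

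5. **Run all three assays and rely chiefly on troponin.** Agreement strengthens the finding, but myoglobin and the fatty acid binding protein can also leak from skeletal muscle.

6. **Preserve heart tissue for light and electron microscopy.** Put the pieces for electron microscopy into glutaraldehyde promptly. Ordinary sections can miss fine structural damage, so a clean slide does not cancel raised troponin. Neither does a normal echocardiogram.

7. **State the result with its collection day.** Troponin clearly above controls supports heart injury accompanying the decline. A normal value means that no release was detected at that time, and it says little about other days.

8. **Confirm the schedule for each new compound.** Labs have had mixed results on how long markers stay elevated. Compare blood and tissue findings in your first cohort to check that the timing works in your hands.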